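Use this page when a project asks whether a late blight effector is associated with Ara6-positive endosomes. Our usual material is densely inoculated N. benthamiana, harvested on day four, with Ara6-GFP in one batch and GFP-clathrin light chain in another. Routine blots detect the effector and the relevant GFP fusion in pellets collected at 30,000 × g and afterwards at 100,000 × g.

Most people would reach for the ultracentrifuge pellet, because small vesicles collect there. Expect it to give weak effector co-purification at best. Larger endosomes, which can still bear clathrin in plants, probably account for the better recovery at 30,000 × g.

1. Prepare a debris-free homogenate without detergent, so compartments stay intact.
2. Save the 30,000 × g pellet as your main sample. Pellet the supernatant at 100,000 × g for comparison, because the preference has only narrow, qualitative support.
3. Bind each resuspended pellet to anti-GFP beads, still without detergent, since sedimenting together does not demonstrate association.
4. Compare tissue-matched eluates for total effector and effector divided by bait, which separates yield from capture efficiency.
5. Verify that a similarly tagged extracellular protein and endoplasmic reticulum, Golgi and chloroplast markers are absent, to exclude carryover.
6. Check that cytoplasmic effector lacking its signal peptide binds a known partner but neither bait, to argue against direct binding.
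7. Confirm membranes by FM4-64 staining and Triton X-100 dispersal without bait loss. Report association only, because enclosure needs separate evidence.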